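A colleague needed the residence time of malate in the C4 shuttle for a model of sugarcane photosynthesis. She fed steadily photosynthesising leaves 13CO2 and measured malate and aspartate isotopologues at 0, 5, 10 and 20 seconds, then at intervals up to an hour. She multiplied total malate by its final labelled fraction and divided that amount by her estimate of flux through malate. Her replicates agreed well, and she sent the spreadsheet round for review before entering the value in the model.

The pool size comes from an hour of labelling, whereas shuttle malate labels within seconds. An hour probably lets malate outside photosynthesis acquire label too, however well the replicates agree. Her pool is therefore an upper bound, and if it is twice too large, so is her residence time.

She already has the data to revise it. Aspartate comes from the same oxaloacetate and is almost entirely photosynthetic, so it tracks the fast pool. After checking that its unlabelled percentage (m0) drops towards zero in a single phase, she should regress malate m0 (%) on aspartate m0 (%) across the individual 0–20 s samples. With intercept a and total malate T, the active amount is T × (100 − a)/100. Dividing by flux gives residence time, whose uncertainty should include that of the intercept.

This assumes similar labelling rates for active malate and aspartate, and slower malate would make the answer too short. Evidence across labs is mixed, so she should run the model with both pool estimates. They may differ little in her leaves.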